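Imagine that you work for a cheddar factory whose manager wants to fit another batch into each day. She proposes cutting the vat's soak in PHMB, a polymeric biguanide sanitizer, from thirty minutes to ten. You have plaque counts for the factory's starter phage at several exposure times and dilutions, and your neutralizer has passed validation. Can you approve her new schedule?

Most people would calculate kill from one ten-minute plate. But PHMB can clump intact phages, and a hundred stuck together make one plaque, mimicking two logs of kill. Your neutralizer control misses this because its phage never meets active sanitizer. So compare every time and dilution first. Counts should fall tenfold per dilution, and titers should never rebound beyond control scatter. Repeated erratic rises and falls mean you cannot quantify kill or justify the shorter soak. The evidence is only qualitative, and stable clumps could pass, so seek electron microscopy too.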